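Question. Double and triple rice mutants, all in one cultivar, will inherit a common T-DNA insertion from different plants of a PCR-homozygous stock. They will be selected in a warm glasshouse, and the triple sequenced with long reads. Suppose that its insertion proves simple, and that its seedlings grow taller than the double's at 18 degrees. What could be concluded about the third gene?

Model answer. Varietal differences in cold tolerance would be the usual objection, but only one cultivar is involved.

What remains is an inference from a sequenced line to its unsequenced cousin. Passing a population through single parents can separate variants that routine typing lumps together, so cousins may differ in more than their labels say.

The third gene may restrain growth in the cold. Alternatively, the double may be held back by altered DNA beside the common insertion, making the triple's advantage a false rescue.

In Arabidopsis, lines from one homozygous stock can differ by a large flanking duplication, probably through mixture in that stock, without PCR or routine growth betraying it. In rice this is only a suspicion, but one clean sequence cannot dismiss it. Assemble the locus from each line's own long reads, and plot depth over several hundred kilobases both ways. Unduplicated flanks should stay near the genome median. Attribute the height difference to the third gene only if it persists with an independent allele of the shared gene.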